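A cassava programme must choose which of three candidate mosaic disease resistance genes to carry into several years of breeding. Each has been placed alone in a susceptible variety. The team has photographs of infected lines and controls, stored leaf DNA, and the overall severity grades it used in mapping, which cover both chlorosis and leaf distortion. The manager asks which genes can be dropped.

Symptoms need not decline together as virus declines. One gene may cut load tenfold and clear one symptom while another persists. An overall grade follows the persistent symptom, so selecting on it could discard a useful gene.

Therefore, rescore the photographs blind for chlorosis and distortion individually, testing each against susceptible controls. From qPCR, calculate control load divided by line load. Retain genes whose independent lines reproducibly lower both virus and at least one symptom, even if they look worse than the donor. This pattern has limited support, so check it in cassava by plotting each score against load.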